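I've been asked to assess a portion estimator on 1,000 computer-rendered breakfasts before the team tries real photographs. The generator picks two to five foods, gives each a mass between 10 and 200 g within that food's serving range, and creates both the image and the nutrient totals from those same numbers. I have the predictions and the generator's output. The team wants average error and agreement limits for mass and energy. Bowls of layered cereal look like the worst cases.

The same bounded numbers produce both picture and label, so nobody has transcribed a weight anywhere. With kitchen records I'd worry that a rare entry, perhaps 40 g typed as 4,000 g, had inflated the nutrients while the photo showed an ordinary serving. That can stretch agreement limits enormously and would warrant an ingredient audit with original and corrected scores. Here each portion is within its serving range by construction, and the label specifies what was drawn.

I'll therefore run the standard evaluation once on all 1,000 breakfasts. For mass and energy separately, I'll subtract the label from the prediction to get d. Mean absolute error is mean(|d|), and dividing by the mean label and multiplying by 100 gives the percentage. The limits are mean(d) ± 1.96 × SD(d), which I'll draw on a difference plot.

The cereal bowls stay. Hidden layers may explain the misses, and the team needs to see that weakness. My summary will specify that these figures describe rendered food.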